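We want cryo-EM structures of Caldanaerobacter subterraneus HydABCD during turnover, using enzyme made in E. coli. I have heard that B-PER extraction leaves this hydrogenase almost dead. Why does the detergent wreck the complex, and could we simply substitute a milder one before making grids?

B-PER does yield purifiable, barely active HydABCD, whereas sonication with DTT and FMN gives over forty times the hydrogen-oxidising activity. But those procedures differ in several ways. Detergent might be responsible, or the enzyme might oxidise or shed cofactor during an unsupplemented hour at room temperature. It follows that a milder detergent need not help. Turnover structures require working particles, so copy the successful procedure intact, saving split-pellet comparisons and fresh dithionite trials for any homologues. Prepare your grids from cells sonicated in the complete nitrogen-saturated buffer, including 1 mM DTT and 2 mM FMN, with argon over pellets, suspensions and extracts.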